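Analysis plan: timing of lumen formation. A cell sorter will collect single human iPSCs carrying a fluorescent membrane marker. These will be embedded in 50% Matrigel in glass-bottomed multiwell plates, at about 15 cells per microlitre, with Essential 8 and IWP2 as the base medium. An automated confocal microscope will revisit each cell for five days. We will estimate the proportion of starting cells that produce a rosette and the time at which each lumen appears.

**Primary condition.** Cells will be resuspended and overlaid in medium containing 1% (w/v) serum albumin, 10 µM Y-27632 and 2 µM IWP2. The customary use of Y-27632 alone does not adequately protect widely spaced cells in gel when the medium lacks albumin, as Essential 8 does. The resulting deaths would lower the rosette fraction and leave fewer lumens to time. Albumin will be removed at 24 hours, while both inhibitors continue.

**Validation.** We expect survival similar to that with 10% CloneR, but findings differ across laboratories. Before the main run, triplicate wells will therefore compare the primary condition with Y-27632 only, albumin only and CloneR, all with IWP2. If losses remain heavy, we will test supplementation through day 5.

**Outcomes.** Cloning efficiency will be 100 × colonies / single cells identified in the first scan. Rosette yield will use the same denominator, counting single-layered colonies with one lumen, confirmed by Ezrin staining. Lumen onset, expected around day 3, will be the first frame showing a persistent cavity. Merging tracks will be excluded from all counts, and early deaths will be reported separately.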